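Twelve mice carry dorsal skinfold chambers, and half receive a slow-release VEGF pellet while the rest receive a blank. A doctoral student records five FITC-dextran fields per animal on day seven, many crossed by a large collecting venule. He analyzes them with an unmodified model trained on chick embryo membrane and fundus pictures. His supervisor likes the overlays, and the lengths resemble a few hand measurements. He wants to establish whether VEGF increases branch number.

Inspect the tracing inside the largest venules, against junctions marked by hand, before comparing the groups.

**Question 1. Why begin with the vessels that are easiest to see?**

A model trained on other image types can break one thick venule into an imaginary plexus and place several markers on one fork. The invented segments are so short that neither length nor the general look of the overlay gives them away, even when counts approach ten times the manual value. If VEGF widens venules, the treated mice could gain branches that do not exist.

**Question 2. What exactly should he do?**

He should write down whether capillaries are included and hold both methods to that definition. From VEGF and blank animals, he picks areas with the broadest venules and adds an area of fine vessels. One labmate who has not seen the overlays marks every junction there.

He then enlarges the overlay and travels along each venule, expecting a single line down the middle. Any loop, second track or bridge within the vessel is false. He lists these junctions, then duplicate markers, then artifacts, then missed branches, each in its own column.

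Finally, he divides automated by manual values area by area and graphs manual minus automated against their mean, treating branches and length separately. Points that sink as counts rise show that subtracting one number will not work.

**Question 3. If false junctions abound, can he divide by ten and continue?**

No. That rough figure has slender support, may partly reflect people leaving out capillaries, and need not apply equally to both groups. A steady ratio across groups can sometimes justify a relative comparison, but abundant or uneven false junctions call for retraining, validated length or hand counts. At about twelve minutes each, his sixty images would take around twelve hours to trace.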